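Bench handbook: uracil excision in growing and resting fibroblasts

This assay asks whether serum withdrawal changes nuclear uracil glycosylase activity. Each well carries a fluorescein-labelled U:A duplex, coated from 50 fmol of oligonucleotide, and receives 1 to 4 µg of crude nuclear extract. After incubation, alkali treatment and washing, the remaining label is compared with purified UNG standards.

Nuclear extract contains DNA-binding proteins as well as glycosylase. They probably cover scarce substrate, so apparent activity is weak and declines above roughly 0.5 µg per well.

1. Put 1 µg/ml herring sperm DNA in all samples and standards, because it gives those proteins somewhere else to bind. Salt and BSA are no substitute.
2. Titrate this competitor at 4 µg of extract, since requirements vary. Keep the lowest concentration giving maximal cleavage with unchanged standards.
3. Compare cultures only where doubling extract doubles calculated activity, because good standards cannot reveal covered substrate.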